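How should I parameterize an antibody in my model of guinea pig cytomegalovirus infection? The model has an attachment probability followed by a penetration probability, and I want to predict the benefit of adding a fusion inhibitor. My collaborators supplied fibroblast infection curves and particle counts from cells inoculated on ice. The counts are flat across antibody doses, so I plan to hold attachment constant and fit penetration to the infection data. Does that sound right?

A quick fit would charge the entire effect to penetration, and your combination predictions would inherit that assignment. Flat counts on ice may show only that tethering survives. If retention halves at 37°C, your fitted penetration probability will be about twofold too low.

Ask for both quantities to be measured. Your collaborators should pretreat dual-labeled virus with antibody or inactive control for two hours at 37°C, reserving portions for cold binding and infection. The rest goes on warm cells for 20 minutes, followed by 100 minutes in virus-free medium with the same treatment, and then fixation without protease stripping.

Scale attachment by A, the treated-to-control ratio of all particles per cell, inside and outside. Scale penetration by P, the corresponding ratio for the fraction of capsids without envelope label. Relative capsid delivery is roughly A × P. If infection falls much further, keep an unexplained term instead of forcing it into P.

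Support for this temperature effect is slim, so measure A without assuming it falls. Request early time points to check degradation, and fresh values for each cell type.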